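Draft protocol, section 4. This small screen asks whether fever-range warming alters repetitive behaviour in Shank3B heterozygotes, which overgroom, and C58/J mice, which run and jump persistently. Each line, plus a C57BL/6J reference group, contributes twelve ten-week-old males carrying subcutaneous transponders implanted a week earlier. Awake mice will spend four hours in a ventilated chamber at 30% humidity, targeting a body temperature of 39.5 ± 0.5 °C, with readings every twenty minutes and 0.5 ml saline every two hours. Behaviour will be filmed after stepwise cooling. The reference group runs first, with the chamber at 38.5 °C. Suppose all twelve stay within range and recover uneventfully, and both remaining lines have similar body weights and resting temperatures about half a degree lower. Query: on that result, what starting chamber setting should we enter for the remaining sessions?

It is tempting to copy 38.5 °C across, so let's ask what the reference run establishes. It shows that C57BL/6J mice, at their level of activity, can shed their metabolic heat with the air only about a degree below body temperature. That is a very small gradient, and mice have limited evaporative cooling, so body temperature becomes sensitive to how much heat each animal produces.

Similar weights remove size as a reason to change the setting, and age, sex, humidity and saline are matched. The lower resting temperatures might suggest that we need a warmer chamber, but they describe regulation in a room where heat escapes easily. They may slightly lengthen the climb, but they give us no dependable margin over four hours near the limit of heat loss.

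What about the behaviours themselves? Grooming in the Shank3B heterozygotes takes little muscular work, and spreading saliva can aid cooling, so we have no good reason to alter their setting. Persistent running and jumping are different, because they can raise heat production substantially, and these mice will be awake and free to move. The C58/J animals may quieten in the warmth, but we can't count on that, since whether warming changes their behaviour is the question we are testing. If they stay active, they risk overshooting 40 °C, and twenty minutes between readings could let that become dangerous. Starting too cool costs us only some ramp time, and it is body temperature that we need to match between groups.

Working upward protects the mice only if the first setting is at or below the one they need. We therefore want a start that stays safe even if the strain difference is large, and the reference run puts no limit on that difference. Trimming a degree or two would be a guess, whereas dropping several degrees costs just a few more adjustments.

That argues for a generous margin, but it cannot give us a number. For that we depend on the limited experimental evidence on warming these lines, which indicates that C58/J needs air about five degrees cooler than C57BL/6J to reach the same body temperature, despite being cooler at rest. Shank3B heterozygotes need no such adjustment. Whether running accounts for the difference remains untested.

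We should enter 33.5 °C for C58/J and 38.5 °C for Shank3B. For C58/J, we read the transponders every five minutes until stable and add half a degree only after a plateau below 39 °C, so the first traces will tell us whether the figure suits our chamber. We remove and cool any mouse at 40.5 °C or in distress. The figure is a starting point for awake young males under these conditions, and the report should give each line's final setting.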